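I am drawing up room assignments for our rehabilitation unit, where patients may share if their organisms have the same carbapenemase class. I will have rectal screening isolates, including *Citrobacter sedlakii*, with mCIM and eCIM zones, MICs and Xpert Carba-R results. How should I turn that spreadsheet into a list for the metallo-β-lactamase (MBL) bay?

First, keep anyone whose isolate is positive in both tests but has no identified MBL gene out of that bay, on individual precautions. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can give this pattern with no known carbapenemase, so sorting by eCIM could put its carrier beside real MBL carriers. The test uses enough cells for weak serine activity to use up the disk's drug. SED-1 is the probable enzyme, and the reason for the EDTA response is still open.

Your spreadsheet cannot clear these patients either. MBL producers can have low carbapenem MICs and test ceftazidime-avibactam susceptible, and Carba-R can miss IMP-27.

Request another mCIM with imipenem and imipenem-relebactam disks in separate tubes, each with a 1 µL loopful in 2 mL broth for four hours at 35°C. There is no established cutoff, so include KPC, NDM and negative controls. Even partial zone recovery points toward a serine enzyme, which could still be a carbapenemase. Sequence unresolved isolates.

Cohort confirmed carriers only. Keep the unconfirmed patients on precautions until the evidence argues against an MBL and serine carbapenemases are excluded.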